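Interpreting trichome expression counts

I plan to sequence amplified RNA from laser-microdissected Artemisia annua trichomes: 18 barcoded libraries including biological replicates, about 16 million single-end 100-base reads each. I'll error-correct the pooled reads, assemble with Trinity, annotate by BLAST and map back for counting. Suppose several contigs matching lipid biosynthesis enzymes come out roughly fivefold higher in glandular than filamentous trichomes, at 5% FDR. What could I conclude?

A transcript must survive dissection, extraction, amplification, assembly and mapping to be counted. Dissection and extraction lose material and fragment RNA, while amplification typically favours 3′ ends and copies some sequences better than others. Since each contig is compared with itself across tissues, these biases largely cancel. A spurious fivefold difference would require a large, consistent disparity in RNA quality or amplification, which is unlikely with matched processing and would probably show in coverage profiles.

At assembly, rare transcripts and 5′ regions may be left behind, and some 3′ fragments will lack enough coding sequence for BLAST annotation. However, roughly 290 million pooled reads should recover moderately expressed transcripts well, and both tissues use the same reference. The contigs in question have already been assembled and annotated. Missing sequence therefore shortens the list of discoveries without readily creating these differences.

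At mapping, one gene's reads may be split among fragments or shared with paralogues, so several contigs need not represent several genes. Grouping related contigs addresses this. The final counts are shares of each library, and standard composition-aware normalisation should prevent a few dominant transcripts from distorting them by anything near fivefold.

The supported conclusion is that transcripts encoding putative lipid biosynthesis enzymes are roughly fivefold more abundant, relative to the RNA pool, in glandular than in filamentous trichomes. This suggests greater investment in lipid synthesis by glandular trichomes, although it does not establish enzyme activity, flux or the particular lipids made.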